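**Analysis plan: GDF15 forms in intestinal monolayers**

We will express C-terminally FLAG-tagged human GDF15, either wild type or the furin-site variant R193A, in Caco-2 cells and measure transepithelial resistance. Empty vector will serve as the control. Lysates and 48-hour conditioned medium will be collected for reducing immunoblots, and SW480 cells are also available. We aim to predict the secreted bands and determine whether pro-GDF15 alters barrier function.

The natural first prediction is that R193A gives precursor alone. In Caco-2, however, we expect both precursor at about 35–40 kDa and mature-sized protein at about 12–15 kDa. Evidence for this escape is limited to immunoblots, and the ratio must be measured.

We will scan the full precursor for arginine pairs with two intervening residues. One such motif, at 209–212, is an untested explanation. Cutting there would shorten the mature chain by under 2 kDa, which is easily overlooked.

The deciding analysis will be a FLAG blot of medium from all three transfections in both Caco-2 and SW480, where the mutation works. Lysates cannot decide this, because even wild type appears there almost entirely as precursor. We will compare mature / (mature + precursor) between constructs within each line, noting that matrix-bound precursor can raise it.

Persistent cleavage will prompt separate convertase and metalloproteinase inhibitor treatments and a double mutant checked for secretion. Resistance changes will be assigned to pro-GDF15 alone only if mature protein is negligible.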